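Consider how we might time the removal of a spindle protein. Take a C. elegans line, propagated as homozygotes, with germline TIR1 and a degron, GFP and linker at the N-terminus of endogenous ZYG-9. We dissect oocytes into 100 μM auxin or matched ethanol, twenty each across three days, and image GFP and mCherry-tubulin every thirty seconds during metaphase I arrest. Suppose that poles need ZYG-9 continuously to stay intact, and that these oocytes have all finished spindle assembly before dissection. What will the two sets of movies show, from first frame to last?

We will see the auxin-treated spindles lose their GFP and then their poles, while the ethanol-treated spindles stay bipolar. In the first frames, provided we mount promptly, the two sets will look alike, with a compact metaphase spindle carrying GFP that is enriched at its two poles. In auxin, the GFP will fade over roughly minutes to a few tens of minutes. As it falls, the poles will broaden and split, and microtubule bundles will splay, leaving disorganized or multipolar spindles in the last frames. The onset will vary somewhat among oocytes. In ethanol, we will see intact poles and persistent GFP to the end, apart from gradual bleaching.

This order follows because auxin lets TIR1 mark the existing ZYG-9 for destruction, and poles that need it continuously must fail once too little remains. We might wonder whether the tag has already compromised the protein. However, ZYG-9 is essential for embryos to develop, and this line propagates with every copy tagged, so the fusion does its job. Any mild impairment is also shared by the ethanol oocytes and could not explain a collapse seen only in auxin.

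Because every spindle was complete before treatment, we can read the collapse as a failure of pole maintenance, and our thirty-second frames will show how closely it follows the loss of ZYG-9.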